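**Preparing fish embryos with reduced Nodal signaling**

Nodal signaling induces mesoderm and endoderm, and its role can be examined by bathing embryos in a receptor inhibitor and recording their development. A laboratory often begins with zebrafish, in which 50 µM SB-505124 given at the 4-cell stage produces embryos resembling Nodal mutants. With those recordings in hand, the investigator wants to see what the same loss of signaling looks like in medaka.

In medaka, withhold the inhibitor until the blastula stage. Earlier exposure might seem to ensure a complete block, but expect it to make the embryos disintegrate.

Separate the eggs with forceps, keeping their chorions, and raise them at 28 °C in 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4. Select stages 10–11 by morphology, roughly 6–8 hours after fertilization. By gastrulation, Nodal will already have acted.

Add SB-505124 to 7.5 µM, using 0.75 µL of 10 mM stock per milliliter, and leave it in. Image every 5 minutes from about 8 to 45 hours after fertilization, alongside solvent-treated siblings. By late segmentation, treated embryos should show somite loss, severe central nervous system defects and often cyclopia.

Count disintegrated embryos separately. If only treated embryos fall apart, check their stage at dosing first. If defects are weak, adjust the concentration while retaining the blastula start. These conditions rest on one strain, and the cause and frequency of disintegration are unknown, so confirm them by crossing several starting stages with several doses.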